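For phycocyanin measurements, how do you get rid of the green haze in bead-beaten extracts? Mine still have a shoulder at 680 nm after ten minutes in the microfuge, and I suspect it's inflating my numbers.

Spin harder. The haze is tiny thylakoid fragments made by bead beating, and you're right that they inflate the reading, through both scatter and chlorophyll absorbance near 620 nm. I'd use about 100,000 g for 30 to 60 minutes at 4 °C, then take the clear blue supernatant, staying well away from the green pellet. Extract in dilute buffer, such as 20 mM phosphate at pH 7, so the phycobilisomes dissociate and don't pellet too.

If you only have the microfuge, try 45 to 60 minutes cold at full speed, then transfer the supernatant and spin again. If green persists, add streptomycin sulfate to 1% (w/v), leave for 30 to 60 minutes in the dark at 4 °C and respin. It aggregates the membranes but can take some phycocyanin with them, so check recovery on one sample first. Avoid detergents, which solubilise the chlorophyll so that it won't spin out.

Scan from 400 to 750 nm afterwards. The 680 nm shoulder and the chlorophyll peak near 440 nm should be nearly gone, with A750 close to zero. Subtract A750 from each reading, then use the Bennett and Bogorad equation for a 1 cm path: phycocyanin in mg/mL = (A615 − 0.474 × A652)/5.34. This corrects for allophycocyanin but not chlorophyll, so it won't rescue your earlier readings. Measuring one extract before and after cleanup will show roughly how far out they were.

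For the next batch, use the shortest beating that breaks the cells, with cooling between bursts. Three to five freeze-thaw cycles, with lysozyme at about 1 mg/mL if needed, often give a cleaner extract, although tough strains may not release everything. If you only need relative levels, you can skip extraction altogether. Read A620 minus A750 on whole cells before and after about eight minutes at 75 °C, which bleaches the phycocyanin, and normalise the drop to the unheated A750.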